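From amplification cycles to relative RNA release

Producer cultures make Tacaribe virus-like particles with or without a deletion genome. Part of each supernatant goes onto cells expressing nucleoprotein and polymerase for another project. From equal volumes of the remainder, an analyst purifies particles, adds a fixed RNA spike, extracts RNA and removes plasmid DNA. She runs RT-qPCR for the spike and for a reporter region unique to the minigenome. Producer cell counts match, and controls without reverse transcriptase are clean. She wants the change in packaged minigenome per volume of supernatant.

The usual first choice is a spike-normalized comparison of threshold cycles, and it is correct here. Following the origin of the signal shows why.

Light from a target cell depends on both minigenome delivery and subsequent amplification. When targets overexpress nucleoprotein and polymerase, reduced delivery can yield almost normal light, possibly because competition is relieved or amplification reaches a plateau. Questions about carryover therefore call for untransfected targets. This analyst's samples, however, never entered a target cell, so the helpers in those cells cannot affect her measurement.

1. Let M be the number of minigenome copies in the purified sample, and let f be the fraction recovered as cDNA in the reaction. Amplification starts from fM copies.
2. With an amplification factor E per cycle, a fixed threshold T is reached when fM × E^Ct = T. Thus fM is proportional to E^(−Ct).
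3. The fixed spike undergoes the same extraction losses. Dividing by its measured amount cancels differences in recovery between samples, provided particle purification was consistent.
4. Check both assays with standard curves. If each doubles its product per cycle, define ΔCt = Ct(minigenome) − Ct(spike). M is then proportional to 2^(−ΔCt). Otherwise, use each assay's measured E.
5. Calculate ΔΔCt = ΔCt(with deletion genome) − ΔCt(without it). The relative amount of packaged minigenome is R = 2^(−ΔΔCt), so a delay of one cycle corresponds to half as much.
6. Average ΔΔCt across independent preparations, calculate its confidence interval, and transform the mean and limits into ratios.

No term in this calculation depends on the target cells. She can report R directly as the relative amount of particle-associated minigenome released per volume. It does not say whether competition continues after entry, which is a separate question.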